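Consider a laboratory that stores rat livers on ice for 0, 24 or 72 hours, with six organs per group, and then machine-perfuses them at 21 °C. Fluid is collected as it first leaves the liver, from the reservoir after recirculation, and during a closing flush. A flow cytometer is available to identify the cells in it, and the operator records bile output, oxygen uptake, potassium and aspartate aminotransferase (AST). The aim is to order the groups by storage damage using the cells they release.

Most people would begin by counting hepatocytes in the first effluent, expecting it to hold everything loosened during storage. That sample can rank injury backwards. Its hepatocyte share can be roughly eightfold lower after severe cold ischemia than after moderate ischemia, because the worst livers yield their intact hepatocytes later in perfusion. Early lysis and slow detachment are possible explanations, but neither is established. Grade injury from the perfusate accumulated over the whole recirculation period.

1. Divert the first 100 ml, then recirculate about 400 ml for three hours. Use the same duration and pressure limits for every liver, since release changes during perfusion.
2. Mix and collect the recirculated perfusate before adding any fresh flush. This choice of sample matters most. A closing flush orders the groups correctly but separates them less.
3. Within an hour, concentrate the cells at 200 g and stain for nuclei, ASGR1, CD45 and the endothelial marker SE1.
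4. Gate whole nucleated cells. Count those positive for ASGR1 and negative for both CD45 and SE1 as presumed hepatocytes.
5. Calculate the share as 100 × hepatocytes / all nucleated cells. Report absolute counts too, because injured livers release fewer leukocytes and the denominator shrinks.
6. Confirm that the share rises with AST and falls with bile output and oxygen uptake. Suspect severe injury when a first effluent has few hepatocytes but high AST and potassium.

Expect hepatocytes to be almost absent from the recirculated fluid of fresh livers and to make up about half its cells after severe injury. The evidence is limited to a little work in untransplanted rat livers, and organs vary widely, so rank groups without setting individual viability cutoffs. If your protocol differs, pilot all three fractions in fresh, moderately injured and severely injured organs, and choose one that orders them correctly. Human livers, warm ischemia, other temperatures and storage solution alone need separate validation.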